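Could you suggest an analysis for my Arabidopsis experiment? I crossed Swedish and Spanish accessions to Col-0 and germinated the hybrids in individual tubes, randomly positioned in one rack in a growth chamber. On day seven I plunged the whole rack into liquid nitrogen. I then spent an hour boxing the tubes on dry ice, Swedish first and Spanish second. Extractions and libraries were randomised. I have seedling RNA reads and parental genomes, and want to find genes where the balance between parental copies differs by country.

A hasty verdict would reject this comparison because the Swedish tubes were handled first. Order matters when living tissue is sampled over time, since alleles can respond differently to light, temperature or the clock. Your seedlings were all frozen at once, so boxing order could not alter their transcription. You need neither an order term nor another harvest.

Proceed with the standard analysis. Call SNPs from the parental genomes and phase them against Col-0. Remove mapping-biased reads by swapping alleles and remapping. Retain SNPs that show both alleles in a sample, with at least ten reads and an absolute log2 ratio below two, remembering that this drops extreme true imbalance. Tally each assignable read once per gene.

Fit log2(accession count/Col-0 count) = country with precision weights, and control the false discovery rate. Make sure that each sample's log ratios are roughly symmetric about zero, that scatter exceeds counting noise, and that siblings sharing haplotypes agree best.

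The resulting differences support cis-regulatory divergence in seedlings under your chamber conditions, though they do not establish adaptation.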